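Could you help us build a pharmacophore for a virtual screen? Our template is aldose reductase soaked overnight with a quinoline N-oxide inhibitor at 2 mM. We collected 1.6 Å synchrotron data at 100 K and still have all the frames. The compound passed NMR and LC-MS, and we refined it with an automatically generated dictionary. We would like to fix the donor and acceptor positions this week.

Most people would begin by extracting features from the refined ligand. Here that could misplace an acceptor, because a quinoline N-oxide can rearrange in the crystal, probably to the 2-quinolone. Stock analysis cannot see this, and your dictionary enforces the original bonds. X-rays are the suspected cause, on slender evidence.

Start instead with a simulated-annealing omit map, leaving out the ligand and pocket waters. Exclude a reversed pose, then identify the ring atom attached to the oxygen density. This assignment matters most.

If carbon is a candidate, refine both isomers under identical settings, with N–O near 1.30 Å and lactam C=O near 1.24 Å. Judge them by residual peaks, oxygen B-factors and hydrogen bonding. If completeness permits, compare early and late frames. Growing product density implicates radiation, while no change settles nothing.

Use the features as planned if the N-oxide is confirmed. If the quinolone is present, deposit it, report both identities, and do not treat its carbonyl or NH as features of your assayed inhibitor. If unresolved, retain the N-oxide and mark that acceptor as uncertain.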